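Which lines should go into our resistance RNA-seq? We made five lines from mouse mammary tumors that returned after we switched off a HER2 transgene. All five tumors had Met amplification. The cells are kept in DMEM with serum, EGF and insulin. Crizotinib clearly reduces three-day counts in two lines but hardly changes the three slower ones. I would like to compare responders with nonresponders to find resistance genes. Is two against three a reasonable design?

Best answer: Check those labels before sequencing. Your slow lines may lack hepatocyte growth factor (HGF), Met's ligand. Amplified cells can still need it despite serum, EGF and insulin, and cells that barely divide give crizotinib little growth to block. Your "resistance genes" could simply reflect ligand starvation.

Retest every line, plus a non-amplified control, for three days in vehicle, 250 ng/mL HGF, 500 nM crizotinib, and both agents. Calculate doublings as log2(final count/starting count), comparing drug with vehicle at matching HGF levels. Growth that appears with HGF and disappears with crizotinib marks a responder. Call a line resistant only if its control grew, and confirm that the drug lowered phospho-Met.

Also compare Met copy number with the source tumors by qPCR. If it has dropped, rederive from viable tumor material with HGF from the first plating, keeping a smaller culture without it.

Evidence for this dependence is thin and labs report mixed results, so let the retest decide. Lines that prove ligand-independent need no HGF, which could even blunt their drug response.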